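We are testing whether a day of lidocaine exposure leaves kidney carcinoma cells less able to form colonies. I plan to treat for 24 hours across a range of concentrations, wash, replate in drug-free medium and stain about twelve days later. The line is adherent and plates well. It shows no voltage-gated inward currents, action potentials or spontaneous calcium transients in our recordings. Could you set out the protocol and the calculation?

Your treat, wash and replate design is suitable. Removing a channel blocker can mislead when cells normally fire, because they may compensate for being silenced and become hyperactive on release. Your recordings show a non-excitable line, with no firing to silence or to rebound. A standard clonogenic assay will answer your question about lasting damage.

1. Seed cultures so that they remain subconfluent and growing throughout exposure.
2. Apply the lidocaine series and vehicle for 24 hours. Match solvent and pH across conditions.
3. Wash, detach and prepare single-cell suspensions. Count every sample in the same way, and record cell recovery so that losses during treatment are reported separately.
4. Plate known numbers into drug-free medium in triplicate. A few hundred cells per well of a six-well plate is a reasonable start. Add higher densities for concentrations likely to leave few survivors.
5. Incubate for about twelve days, stopping before neighbouring colonies merge.
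6. Fix, stain with crystal violet and count colonies containing at least 50 cells, with the treatment labels concealed.
7. Calculate plating efficiency as vehicle colonies divided by vehicle cells plated. For each concentration, surviving fraction = colonies / (cells plated × plating efficiency), with efficiency expressed as a fraction.
8. Repeat on at least three separate occasions. Average the wells within each repeat, and use the independent repeats to estimate uncertainty. Plot surviving fraction on a logarithmic axis against concentration.

Read the curve in the ordinary way. A surviving fraction reliably below one means that the exposure caused a lasting loss of colony-forming ability. A value near one means that the recovered cells show no detectable lasting impairment at that concentration. Report the result as an effect of 24 hours of lidocaine, since colony counts alone do not identify the molecular target.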